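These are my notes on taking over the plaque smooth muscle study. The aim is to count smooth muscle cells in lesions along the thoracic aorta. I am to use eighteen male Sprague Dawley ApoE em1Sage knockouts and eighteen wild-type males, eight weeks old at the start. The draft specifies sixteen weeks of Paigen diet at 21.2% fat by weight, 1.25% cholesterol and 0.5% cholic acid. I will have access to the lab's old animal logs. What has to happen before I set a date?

The knockout arm is the problem. Young males of this line die suddenly on this formula within about two weeks, so following the draft could leave me with only wild types. Those survive four months on it, which tells me nothing about knockout safety. Different labs get different results, so I need evidence from our own rats.

Could I avoid the diet altogether? Normal feed, with 10% of calories from fat and no cholesterol or cholic acid, avoids the early deaths and needs no pilot. But at six months it gives mild root lesions and no obvious plaque along the aorta. My question needs more disease than that.

First, I will search the logs for the same line, sex, starting age, recipe and study length. Good survival under those conditions lets me proceed with monitoring. Diet-related deaths mean changing the feed. Entries about females or another formula will not count.

Second, if nothing matches, I will feed three or four eight-week-old knockout males the diet for at least four weeks, next to matched knockouts on normal feed. I will check breathing and activity twice a day under approved humane endpoints, without treating a lively rat as a safe one.

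Third, if any rat dies or shows distress, I will stop the diet, euthanize those at endpoints and have casualties necropsied promptly. Knockouts killed by this diet have fluid throughout their lungs, so I will ask about that, although the fluid could be either a cause or a consequence of death. I would then try a 15% fat Paigen diet or a Western diet without cholic acid, each subject to the same check.

Fourth, a healthy pilot can miss uncommon or late deaths, so the main study will keep the monitoring and include normal-diet controls for both genotypes.

I will read the logs first and hold the large animal order until a diet passes.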